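Biological functions share parts, so a blow aimed at one often lands on two. Silence one transmitter-release gene for days in fly neurons, and its partners can decline too, possibly because they are regulated together. The targeted gene then gets blamed for the entire defect.

Likewise, immunologists identify antibodies against a gap in HIV's sugar coat by filling the gap. But one such mutation also blocks antibodies against the site next door, and these get counted as gap antibodies.

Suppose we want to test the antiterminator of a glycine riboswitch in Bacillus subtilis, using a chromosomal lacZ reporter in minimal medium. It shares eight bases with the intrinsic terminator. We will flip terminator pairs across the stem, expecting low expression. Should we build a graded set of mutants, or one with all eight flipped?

Those bases also serve two structures, and flips aimed at the antiterminator may weaken the terminator. Unlike our earlier errors, this one would hide a role: expression would stay high, and we might reject a correct model. In one purine switch, just four flips from the loop end impair termination, despite unchanged pairing, GC content and U-tract. Nobody knows why, so for glycine it is a suspicion to check.

Build the graded set, adding one flip at a time from each end of the shared segment. Test every terminator, including wild type, with the aptamer and upstream antiterminator strand deleted. Then rely on the smallest mutants that lock the full switch off while terminating normally alone.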